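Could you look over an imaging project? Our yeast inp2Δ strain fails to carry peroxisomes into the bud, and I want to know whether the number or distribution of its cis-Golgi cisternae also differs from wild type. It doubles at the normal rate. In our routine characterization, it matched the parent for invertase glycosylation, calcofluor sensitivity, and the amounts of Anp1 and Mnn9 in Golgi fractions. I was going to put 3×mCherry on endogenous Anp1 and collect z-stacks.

Go ahead with Anp1.

It becomes a poor choice when a mutation compromises glycosylation or Golgi recycling. In ecm9Δ, for example, growth looks normal, yet tagged Anp1 or Mnn9 strains can be unobtainable, and both enzymes are depleted from the Golgi. There you would begin with a marker outside mannosylation that the mutant tolerates, such as Yol107w-3×EGFP.

Your doubling time alone would not have settled the matter, but your characterization does. Glycosylation and the wall behave normally, and the enzymes are in the Golgi in their usual amounts. You have no reason to give up an established marker. Here is how I would proceed.

1. Design primers to insert 3×mCherry in frame just before the ANP1 stop codon, and transform the parent and mutant with the same cassette preparation.

2. Verify both junctions and the full insert length by PCR, since tandem repeats can recombine. Keep a few independent clones of each strain.

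3. Grow the cells to mid-log phase in the same low-fluorescence medium, and image them live in the same session.

4. Collect stacks through the whole cell, quickly enough that moving cisternae are not counted twice. Keep illumination and exposure identical, avoid saturation, and take a transmitted-light image for cell outlines.

5. Hide the strain names and apply one set of detection settings to every image. Record punctum number, size and intensity, along with total cell fluorescence.

6. Score mothers and buds separately. Compare buds of similar size and express counts per unit volume, so that a difference in cell cycle stage does not look like a difference in distribution.

7. Repeat on separate days, treating independent cultures as the replicates. If the strains differ, put INP2 back and see whether the difference disappears.

You can then read the Anp1 puncta in the ordinary way, as a measure of cis-Golgi cisternae.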